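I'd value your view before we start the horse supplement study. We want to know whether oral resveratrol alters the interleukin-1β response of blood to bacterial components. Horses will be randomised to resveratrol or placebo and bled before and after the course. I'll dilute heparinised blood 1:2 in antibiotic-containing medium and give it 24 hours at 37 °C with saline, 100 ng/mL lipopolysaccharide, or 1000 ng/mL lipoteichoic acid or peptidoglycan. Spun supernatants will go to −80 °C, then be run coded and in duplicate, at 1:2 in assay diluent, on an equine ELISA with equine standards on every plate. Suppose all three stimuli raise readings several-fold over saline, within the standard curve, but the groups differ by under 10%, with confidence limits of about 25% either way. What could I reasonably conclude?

With a null result, I first ask whether the assay could have seen a change. All three stimuli raise readings several-fold, so the blood is responding, and the values lie within the curve, so the ELISA has room to move either way. Could plasma components distort the readings? They might shift absolute concentrations somewhat, but both groups share the same matrix and dilution, so that is unlikely to erase a proportional difference.

That leaves precision. An estimate under 10%, with limits about 25% either side, argues against anything like a halving, but remains compatible with changes of a quarter to a third, depending on direction. Oral resveratrol has low bioavailability, but that would be one explanation for the result, since your question is whether feeding it works.

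I'd conclude that this dose and course produced no detectable change in the ex vivo interleukin-1β response to any of the three stimuli. Report each estimate with its interval: a large effect is unlikely, while a modest one remains possible.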